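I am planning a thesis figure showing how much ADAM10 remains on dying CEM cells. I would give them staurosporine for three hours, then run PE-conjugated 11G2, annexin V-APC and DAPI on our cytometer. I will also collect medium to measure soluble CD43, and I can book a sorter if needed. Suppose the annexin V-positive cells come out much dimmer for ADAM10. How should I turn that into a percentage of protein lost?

Expect them to be much dimmer, but do not convert that into protein lost. By about three hours in staurosporine, almost every apoptotic CEM cell is 11G2-negative, while ADAM10-dependent CD43 shedding goes up. The epitope might be hidden, or the enzyme might cut CD43 early and then leave the surface. Either would give the same histogram, so your figure needs a measurement that does not use this epitope.

1. Obtain a knockout-validated antibody against an extracellular part of ADAM10 outside the disintegrin domain, where 11G2 binds. There is no established substitute for apoptotic cells, so treat it as a candidate.

2. Divide each sample, staining one aliquot with each antibody before any fixation or permeabilization. Include annexin V in calcium-containing buffer, DAPI and a background control for each antibody.

3. Among DAPI-negative single cells, gate the annexin V-positive population. Add an active caspase-3 readout, and use cells negative for both apoptosis markers as your live reference. DAPI alone misses early apoptosis.

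4. For each antibody, calculate (apoptotic signal − apoptotic background) / (live signal − live background).

5. Measure soluble CD43 with and without the ADAM10 inhibitor GI254023X. The release it blocks reports activity, so plot it separately from abundance. Skip trying to rescue the stain with GM6001 or marimastat, since neither preserves it.

6. Label the 11G2 panel "loss of 11G2 staining," and compare your two ratios. If only the 11G2 ratio drops, report support for masking and try the second antibody for quantification.

7. If both ratios drop, real loss becomes the suspicion, though both epitopes could be covered. Try sorting intact annexin V-positive and annexin V-negative cells, surface-biotinylating equal numbers on ice, capturing the labeled proteins with streptavidin and immunoblotting for mature ADAM10. If the apoptotic band holds, report that surface ADAM10 persists. If it weakens, report surface loss and estimate its size from that blot.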